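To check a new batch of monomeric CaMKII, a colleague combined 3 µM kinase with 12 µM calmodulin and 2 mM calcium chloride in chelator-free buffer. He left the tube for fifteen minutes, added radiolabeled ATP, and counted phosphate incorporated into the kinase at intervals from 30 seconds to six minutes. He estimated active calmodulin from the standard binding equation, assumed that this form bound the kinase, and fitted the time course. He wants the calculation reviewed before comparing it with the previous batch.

His approach is sound. Equilibrium estimates of fully loaded calmodulin become misleading when a small calcium supply is shared among many molecules and phosphorylation is read within seconds. Models then suggest an overestimate of roughly a hundredfold. This tube, however, contains 2 mM calcium against only 48 µM of calmodulin sites. Calcium remains saturating, and both lobes have filled long before the reaction starts. He can finish the usual analysis as follows.

1. He should record free calcium as about 1.95 mM, which is what remains with every calmodulin site filled.

2. He should keep the Adair-Klotz calculation. With free calcium x and stepwise association constants K1 through K4, the five loading weights are 1, K1x, K1K2x², K1K2K3x³ and K1K2K3K4x⁴. Dividing the last by their sum gives the fully loaded fraction, which will be nearly one.

3. He should find the bound kinase concentration b by solving (3 − b)(A − b) = Kd × b, where A is loaded calmodulin and all concentrations are micromolar. The smaller root is the physical one. Tight binding and a fourfold excess of calmodulin put it close to 3 µM.

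4. He should subtract the zero-time blank, divide the counts by the ATP's specific activity, and express the result as phosphate per subunit.

5. He should fit the curve with his existing scheme, in which calmodulin-bound subunits meet and phosphorylate one another, and look for systematic patterns in the residuals.

6. He should assay the previous batch at the same temperature and kinase concentration, since encounters between monomers depend on concentration. Replicate reactions will give the uncertainty on each rate and plateau.

The calcium-loading calculation needs no revision, and he can use the fitted values to compare the batches.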